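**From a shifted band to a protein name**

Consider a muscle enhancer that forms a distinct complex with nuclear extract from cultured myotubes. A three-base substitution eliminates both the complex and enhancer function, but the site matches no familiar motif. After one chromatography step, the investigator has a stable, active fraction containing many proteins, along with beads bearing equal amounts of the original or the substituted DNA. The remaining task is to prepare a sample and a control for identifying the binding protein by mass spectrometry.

Sticky proteins bind both DNAs, whereas the factor binds mostly, but not exclusively, to the original. A single comparison can therefore hide it in background and contaminate the control. Instead, incubate half the fraction with each bead type, then transfer each supernatant to fresh beads of the other type. Both halves are thus precleared, and the control, ending on substituted DNA, is already depleted of factor. Compare the second-round eluates. Because the method is little tested, verify by gel shift that only the original DNA depletes the activity and yields an active final eluate.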